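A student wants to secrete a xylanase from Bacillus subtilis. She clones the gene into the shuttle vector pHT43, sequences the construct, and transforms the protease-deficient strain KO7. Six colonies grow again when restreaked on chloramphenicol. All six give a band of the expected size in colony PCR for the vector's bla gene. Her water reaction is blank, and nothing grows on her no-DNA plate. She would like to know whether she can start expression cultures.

**Question 1. What would a hasty verdict get wrong?**

It might reject six good candidates on the belief that bla PCR is meaningless in any protease-deficient Bacillus. That objection belongs to WB800 and WB800N, whose chromosomes hold an old pBR322-derived plasmid with bla, the ColE1 origin, part of tetA, and cat (interrupted by neo in WB800N). Those hosts supply a bla template before any transformation. An incoming shuttle vector can also recombine with the shared sequences, producing resistant colonies with no free plasmid. In those strains, confirmation requires extracting the plasmid and examining it uncut and digested.

**Question 2. Which fact decides how her bands should be read?**

Her host is KO7. Its seven protease deletions are markerless, and it lacks those vector remnants. Its chromosome therefore offers neither a target for the bla primers nor a resident backbone for pHT43 to recombine with. The blank water reaction argues against contaminated reagents, and the empty plate shows that selection worked. Restreaking also makes carryover of DNA from the transformation mixture unlikely. Resistance and a bla band have their ordinary meaning here, so she can accept the colonies as transformants.

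**Question 3. How should she continue?**

She should follow the normal routine.

1. Grow two or three of the positive clones in medium containing chloramphenicol.
2. Freeze a glycerol stock of each.
3. Start fresh selective cultures and induce them with IPTG during exponential growth, keeping an uninduced portion.
4. Assay the supernatants beside that of an empty-vector control, since B. subtilis has xylanase activity of its own.

She has no reason to delay for chromosome junction tests or genome sequencing. If secretion proves weak, induction conditions and the signal peptide are sensible things to vary, because no single signal peptide suits every protein.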